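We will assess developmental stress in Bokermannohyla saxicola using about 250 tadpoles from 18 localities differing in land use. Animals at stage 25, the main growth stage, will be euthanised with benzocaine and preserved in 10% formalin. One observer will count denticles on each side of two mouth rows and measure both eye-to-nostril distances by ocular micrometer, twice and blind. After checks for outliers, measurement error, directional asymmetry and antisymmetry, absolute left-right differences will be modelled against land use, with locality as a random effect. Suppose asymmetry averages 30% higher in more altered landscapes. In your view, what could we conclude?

I first want to know what makes absolute left-right differences comparable between animals. The approach works best on structures that have finished growing, such as adult insect wings, where individuals are similar in size. Fixing the developmental stage looks as though it provides that here, but stage 25 is when these tadpoles do most of their growing. Animals sharing that label can differ greatly in length, eye-to-nostril distance and denticle number.

That matters because absolute asymmetry commonly increases with trait size. If it scales proportionally, tadpoles 30% larger would give the entire result with identical relative precision. For denticles, if the variation accumulates independently along a row, it would take roughly 70% more teeth. Both are plausible within this stage, and temperature, food, density and cohort age could all make size track land use. None of the listed checks addresses this, and a random locality effect won't remove a size trend that follows the predictor.

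I also wonder about denticles as a record of development, since they are shed and replaced, and can be lost to abrasion or chytrid infection. That could matter if the effect is confined to the mouth rows, but it wouldn't explain eye-to-nostril asymmetry. Measurement noise worries me less, because the blind duplicates estimate it.

So I'd conclude only that absolute asymmetry is higher in altered landscapes, and I wouldn't yet attribute it to developmental stress. The existing measurements can test the size explanation. I'd plot each trait's absolute difference against its left-right mean, check whether that mean varies with land use, and refit with trait size as a covariate, comparing overlapping size ranges. If the excess disappears, size is a sufficient explanation. If it persists, especially in eye-to-nostril distance, it supports an association between land use and developmental instability.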